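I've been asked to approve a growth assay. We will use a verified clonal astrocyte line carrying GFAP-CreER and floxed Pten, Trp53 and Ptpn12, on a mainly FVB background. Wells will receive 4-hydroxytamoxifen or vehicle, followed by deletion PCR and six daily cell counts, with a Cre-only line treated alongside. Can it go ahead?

I pause whenever one marker decides what gets altered, because unsuspected populations may share it and lend their properties to the target. Arctic plankton surveys overcount species that way, when supposedly genus-specific primers pick up a second diatom genus.

These genes also ring a bell. In mice, one GFAP-CreER line hits occasional skin endothelial cells, and this combination gives nearly all the animals angiosarcoma. For an animal study I would search CD31-stained vessels for reporter.

But that requires a second lineage to be present at induction. Our wells hold descendants of one verified astrocyte, so there is no endothelium for Cre to reach. I'll approve the treatment, PCR and counts as written.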